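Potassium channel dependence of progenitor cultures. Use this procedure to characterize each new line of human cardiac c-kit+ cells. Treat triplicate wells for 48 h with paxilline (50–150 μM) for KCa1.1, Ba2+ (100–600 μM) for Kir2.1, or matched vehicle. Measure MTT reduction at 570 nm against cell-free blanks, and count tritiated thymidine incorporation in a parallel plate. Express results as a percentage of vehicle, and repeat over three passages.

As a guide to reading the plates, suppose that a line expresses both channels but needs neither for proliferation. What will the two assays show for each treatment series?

Let's start with what we would need for flat results. If neither channel supports proliferation, both assays should stay near 100% of vehicle, provided each blocker affects only its channel. So we compare the doses with the potencies.

Paxilline blocks KCa1.1 in the nanomolar range, and about 1 μM is normally ample. We are adding 50 to 150 times that. At roughly 5 to 50 μM, it also inhibits the SERCA calcium pumps, and disturbing ER calcium for 48 h can arrest or kill cells regardless of KCa1.1. Serum binding and limited solubility will lower the free concentration, but we would need them to remove nearly all the drug to restore selectivity across this series. Matched vehicle and cell-free blanks cannot reveal this toxicity, and it would recur at every passage.

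Barium blocks Kir2.1 at roughly micromolar to tens of micromolar concentrations, while broad effects on other potassium channels mostly need millimolar levels. We therefore have little reason to expect much toxicity at 100 to 600 μM. Sulfate in the medium can precipitate barium and lower its free concentration considerably. That would not change our prediction for this line, although it weakens a negative result in an unknown one.

We should expect barium to leave both MTT and thymidine near vehicle values, while paxilline will probably reduce both, increasingly with dose and perhaps severely at the top. Thymidine may fall further, since arrested cells can still reduce MTT. The line would thus falsely appear to depend on KCa1.1. To fix the procedure, we would use about 0.1 to 3 μM paxilline, measure cell death directly, and confirm any effect with iberiotoxin or knockdown. We would also verify that the barium-containing medium actually blocks the Kir current.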